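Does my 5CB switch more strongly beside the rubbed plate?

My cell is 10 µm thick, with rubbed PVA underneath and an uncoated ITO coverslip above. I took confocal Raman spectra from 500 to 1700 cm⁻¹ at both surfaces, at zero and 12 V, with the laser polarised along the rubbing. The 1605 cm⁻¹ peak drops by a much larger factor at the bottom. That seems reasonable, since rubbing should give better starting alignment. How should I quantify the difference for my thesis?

Quoting those drop factors would credit the surfaces with a difference that may be mostly optical. As 5CB switches, its refractive index changes, displacing and deforming the focus. This alters the collected signal differently at each depth, even when anchoring offers a convincing explanation.

Your spectra already include the remedy. Integrate the polarisation-insensitive 625 cm⁻¹ band, N, together with the 1605 cm⁻¹ band, S. For each surface, calculate R = (S_off/N_off)/(S_on/N_on). Both bands come from the same volume, so their shared collection factor cancels.

Compare the two R values with error bars that include the noise in N. If the gap disappears, it was optical. Whatever remains beyond the uncertainty supports different reorientation. To examine starting alignment, compare field-off S/N separately.

Before relying on this, rotate the polarisation on a uniformly aligned, untwisted cell and confirm that N holds steady while S oscillates. The evidence for the correction is narrow, so report your own optical factor, N_off/N_on, too. Bear in mind that equal R values could still hide a thin anchored layer.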